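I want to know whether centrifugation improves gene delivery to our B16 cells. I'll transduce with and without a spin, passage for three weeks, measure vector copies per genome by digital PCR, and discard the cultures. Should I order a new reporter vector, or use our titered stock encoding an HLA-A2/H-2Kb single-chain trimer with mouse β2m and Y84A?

Leftover plasmid is the usual worry in copy counting, but three weeks of passage should dilute it away.

Your insert gave me more pause, because a standard design transplanted into a hybrid protein can lose its function. This particular combination, like its disulfide-trap counterpart, can leave proven T cells entirely unresponsive, for unknown reasons. Anyone needing recognition should start with human β2m, native Y84 and H74L, although which change matters is unresolved.

That failure can only mislead you if the measurement depends on a T cell. Your protein may well go unrecognized, but its DNA will be counted just the same. Use the trimer stock as it is, give both groups the same dose, and compare copies per genome.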